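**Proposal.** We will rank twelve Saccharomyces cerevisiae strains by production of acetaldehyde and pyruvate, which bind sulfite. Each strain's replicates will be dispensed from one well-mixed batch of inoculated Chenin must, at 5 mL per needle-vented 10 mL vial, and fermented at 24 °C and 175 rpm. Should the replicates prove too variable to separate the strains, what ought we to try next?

**Review.** Uneven inoculation is the customary suspect, but drawing replicates from a common batch largely excludes it.

What they will not share is a headspace. Each is a small, agitated culture with its own opening to the air, and agitation can magnify slight differences in gas entry. Products that respond to aeration then vary accordingly.

Both of your compounds are vulnerable, with coefficients of variation that can exceed 25% under shaking, probably because of oxygen uptake. Real strain differences could disappear. Reducing the fill to get a more vigorous swirl risks making matters worse: at 3 mL, acetaldehyde and acetic acid can greatly exceed wine levels while mean CO2 curves still resemble those of shaken bioreactors.

The next thing to try is stopping the shaker. Mixing can itself cause the disagreement, and 5 mL left at rest is the most repeatable condition tested. Since the evidence across laboratories is mixed, I would make this a preliminary experiment. Run four strains with six replicates under each condition, confirm sugar below 1.5 g/L, and adopt whichever gives less within-strain variation with acetaldehyde around 20–80 mg/L.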